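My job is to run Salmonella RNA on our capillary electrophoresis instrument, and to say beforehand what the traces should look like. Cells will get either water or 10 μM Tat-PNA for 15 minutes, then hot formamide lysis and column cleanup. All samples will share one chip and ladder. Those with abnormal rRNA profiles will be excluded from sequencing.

I would normally worry about variation between runs, but everything goes on one chip. What bothers me is that I'm judging treated extracts by what untreated ones look like. An additive can alter the outcome of a workup, and a quality check cannot tell that from damage inside the cell.

On urea gels, this very combination of Tat-PNA and hot formamide displaces 23S and 16S markedly, columns notwithstanding. I suspect the peaks will move too, and we could exclude the whole treated group as damaged. With the mechanism unknown, I can't promise that the effect carries over to a chip, or say which way.

I'll ask for a pilot on cells treated with the actual conjugate and its scrambled version, because free Tat could falsely reassure me. Half of each culture gets formamide. The other half gets five minutes at room temperature in 0.5 mg/mL lysozyme in TE, which gives normal bands on gels. Columns stay the same. If only the formamide peaks stray from the untreated positions, we switch to lysozyme.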